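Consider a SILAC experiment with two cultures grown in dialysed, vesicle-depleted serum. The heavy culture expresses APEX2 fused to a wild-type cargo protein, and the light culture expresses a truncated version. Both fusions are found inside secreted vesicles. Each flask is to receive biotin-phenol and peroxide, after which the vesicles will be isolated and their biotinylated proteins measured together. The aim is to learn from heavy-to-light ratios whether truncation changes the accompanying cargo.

For each protein, write the recovered signal as S = fA + B, where A is its amount in vesicles, f is the fraction biotinylated and captured, and B is background. The ratio is then (f₁A₁ + B₁)/(f₂A₂ + B₂).

In conditioned medium, f can be near zero even while cells label strongly, possibly because the vesicles are so dilute. The ratio then reduces to B₁/B₂, which measures only background. Concentrating afterwards gathers material but cannot change f. Any remedy must therefore precede the reaction.

Accordingly, harvest each medium untreated, clear it, ultrafilter about tenfold and precipitate the vesicles with polymer. Expose each intact, undisturbed pellet to 500 µM biotin-phenol for 30 minutes, followed by 1 mM H2O2 for one minute. Quench, lyse with quenchers, and combine equal protein amounts for capture.

The algebra does not prove that pelleting raises f. That rests on narrow, qualitative evidence, with no known minimum concentration. Before mixing, verify that each sample gives a streptavidin smear above its no-peroxide counterpart, and estimate B from unlabelled pellet pulldowns.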